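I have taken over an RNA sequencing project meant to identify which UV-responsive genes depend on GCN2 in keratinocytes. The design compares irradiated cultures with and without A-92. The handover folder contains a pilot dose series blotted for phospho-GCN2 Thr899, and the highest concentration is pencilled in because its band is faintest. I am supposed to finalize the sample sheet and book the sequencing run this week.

Most people would accept the dose with the faintest band and start collecting RNA. That could spoil my gene list. A-92 can shut down eIF2α phosphorylation well before GCN2 stops phosphorylating itself, and a dose only severalfold higher can drive eIF2α phosphorylation without any UV. My supposedly inhibited cultures might then express the very stress genes I expect to lose, making them look independent of GCN2.

Before booking anything, I need another western. I will treat irradiated and mock-irradiated keratinocytes with vehicle or a doubling series from 1.25 to 20 µM, using the UV exposure and recovery time planned for sequencing. I will detect Ser51-phosphorylated eIF2α, total eIF2α and a loading control. The mock-irradiated series is essential because it reveals what the compound does by itself.

With R as phosphorylated over total eIF2α, I will compute (R for UV plus drug − R for vehicle only) / (R for UV plus vehicle − R for vehicle only). The sample sheet gets the lowest concentration that puts this value close to zero while leaving mock-irradiated cells at or below baseline. Persistent Thr899 signal is acceptable. A renewed climb in Ser51 at the top of the series probably means excess drug.

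I also want GCN2-depleted cultures, which should show comparable suppression and behave like the treated ones. If our exposure activates PERK, PKR or HRI too, baseline will be out of reach, and I will aim for the level in irradiated, depleted cells. Some UV responses, including part of the translation arrest, continue after GCN2 depletion, so I will not increase the dose to silence them.

Not every lab sees this split between the two phosphorylation sites. Reprobing the new lysates for Thr899 will tell me whether our keratinocytes show it. Once the dose is settled, I can commit to libraries.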